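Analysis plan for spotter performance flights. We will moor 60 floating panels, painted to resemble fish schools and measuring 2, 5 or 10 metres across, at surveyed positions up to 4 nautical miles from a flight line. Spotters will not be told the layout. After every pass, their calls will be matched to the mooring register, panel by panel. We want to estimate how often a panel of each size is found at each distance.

The standard analysis fits detection against distance, and it can mislead when the data are sightings that observers assemble from loose schools. Such sightings can become rarer far from the line while the total fish recorded barely changes, so a correction risks adding fish that were counted already.

Here the mooring register defines the units. Every panel has a known outcome on every pass, and two panels mentioned in one call are still scored individually. A fall in the proportion found therefore represents real misses.

We will create one row per panel per pass, containing perpendicular distance, panel width and whether it was found. We will then fit the binomial model logit(p) = a + b × distance + c × log(width), with random effects for panel and pass to allow for repeated observations. Fitted probabilities will be compared with observed proportions in distance bands, and curvature or an interaction added if needed. Detection on the line will be estimated freely. We will report the fitted curve, with 95% intervals, for each of the three sizes.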